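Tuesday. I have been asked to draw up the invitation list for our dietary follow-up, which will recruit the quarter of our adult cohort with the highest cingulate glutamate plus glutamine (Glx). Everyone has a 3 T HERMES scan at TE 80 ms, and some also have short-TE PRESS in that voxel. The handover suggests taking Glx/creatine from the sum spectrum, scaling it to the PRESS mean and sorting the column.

This list depends entirely on rank, which scaling leaves untouched. Although the sum keeps every transient without subtraction, its Glx usually has a larger SD/mean than GABA difference Glx and can reflect linewidth. I could end up recruiting on shim quality. Switching to the difference spectrum won't guarantee PRESS's ordering either.

Published experience is mixed, so I'll check both in our paired scans, calculating SD/mean, linewidth correlations and consistency intraclass correlations with PRESS. Unless consistency clears roughly 0.75, I'll request PRESS screening before anyone is invited.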